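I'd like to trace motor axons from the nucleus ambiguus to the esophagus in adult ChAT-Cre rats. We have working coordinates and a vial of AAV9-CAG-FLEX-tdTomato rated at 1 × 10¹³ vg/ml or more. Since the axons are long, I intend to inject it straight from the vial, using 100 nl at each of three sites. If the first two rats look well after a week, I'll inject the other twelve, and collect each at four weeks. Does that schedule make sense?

A verdict at one week could approve a dose that the rats will not tolerate for four. In mice, bench experience shows that AAV in the ventrolateral medulla can cause sudden, unexplained toxicity two to three weeks after injection. Whether rats share this risk is unknown, so hold the other twelve until a pilot has run its full course.

1. Look up your lot's actual titer, which may exceed the rating, and dilute an aliquot tenfold, to a nominal 1 × 10¹² vg/ml. This is a precautionary starting dose, and the pilot will tell you whether it is tolerated and bright enough.
2. Inject a few Cre-positive rats at your three sites, waiting five minutes before each withdrawal. Avoid the dorsal motor nucleus of the vagus, whose axons also reach the esophagus.
3. Record the lot and the dose, using vg = titer (vg/ml) × volume (nl) × 10⁻⁶. Your 300 nl at 1 × 10¹² vg/ml contains 3 × 10⁸ vg.
4. Set humane endpoints with your veterinarian. Follow weight, breathing and activity every day until collection, however well the rats recover from surgery.
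5. Collect medulla and esophagus at four weeks. Immunostain sections for tdTomato and PGP9.5, starting with each primary at 1:500 overnight at 4°C, then fluorescent secondaries at 1:1,000 for two to four hours at room temperature. To quench autofluorescence, use 0.1% Sudan Black in 70% ethanol for 20 minutes.
6. Inspect the injection sites for neuron loss. Confirm that labeled neurons are absent from the dorsal motor nucleus and from an injected Cre-negative control.

If rats decline late or lose neurons, reduce the dose or try a different lot or promoter. If they stay well but lack labeled axons, check placement and staining before increasing the dose. If they stay well and the axons are labeled, inject the remaining twelve with the same lot and dilution, and keep up the daily observations.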